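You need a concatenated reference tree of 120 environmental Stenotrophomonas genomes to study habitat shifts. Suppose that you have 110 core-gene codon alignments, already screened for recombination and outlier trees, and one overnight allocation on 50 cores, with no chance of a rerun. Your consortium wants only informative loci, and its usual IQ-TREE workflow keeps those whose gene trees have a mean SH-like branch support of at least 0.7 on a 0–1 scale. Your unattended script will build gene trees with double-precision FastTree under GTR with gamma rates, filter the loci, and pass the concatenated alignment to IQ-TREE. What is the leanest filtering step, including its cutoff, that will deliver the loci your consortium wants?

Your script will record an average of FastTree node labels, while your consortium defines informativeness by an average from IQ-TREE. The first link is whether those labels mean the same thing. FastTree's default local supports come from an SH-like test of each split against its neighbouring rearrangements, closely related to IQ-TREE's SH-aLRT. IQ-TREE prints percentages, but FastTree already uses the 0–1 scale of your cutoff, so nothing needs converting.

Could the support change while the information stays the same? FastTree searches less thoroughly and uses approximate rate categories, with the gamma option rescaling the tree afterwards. What, then, guarantees that 0.7 selects the same loci in both programs? A shared scale does not. Each support is calculated from that program's own likelihoods, and the same approximations recur at every locus, so the whole distribution could shift. Your unattended script would finish without complaint, and you could not rerun it.

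Reasoning takes you as far as distrusting the transfer. It took an experimental comparison to find that FastTree tends to score considerably higher among close relatives, sometimes keeping almost twice as many loci at this cutoff. How widely that holds is uncertain, and you would see your own offset only by scoring a subset both ways.

You have little need to take that chance. With 50 cores, each handles just two or three alignments, so fast IQ-TREE searches should leave ample time for the concatenated tree.

Use IQ-TREE for the gene trees too, running -m MFP -fast -alrt 1000 with one thread per locus. Keep and concatenate those averaging at least 70 on its percentage scale. FastTree at 0.7 would risk admitting many loci your consortium considers uninformative.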